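Material that comes along with a sample can stifle the reaction used to study it. DNA extracts from sheep noses, for example, can inhibit PCR, possibly because they hold so much unrelated DNA. Infected animals then test negative, and some appear positive only after the extract is diluted.

Likewise, pooling two seawater extracts can lower a dye reading for positively charged surfactants, since negatively charged ones mask them, probably by forming pairs. In both cases, putting more in gets less out.

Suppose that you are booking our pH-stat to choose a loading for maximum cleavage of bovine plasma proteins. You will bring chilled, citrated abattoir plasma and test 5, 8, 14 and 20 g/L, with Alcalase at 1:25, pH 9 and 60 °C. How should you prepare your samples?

Your protein is the target, and the plasma's small solutes are the unwanted company. Left in, they will depress all four results and make dilute digestion look like the best available. Unlike the swab extracts, your samples lose enzyme as they are diluted, which may be why dilution recovers so little.

Dialysable components cut measured hydrolysis by around a third even at 5 g/L, so please separate them out before your session. Keep an untreated portion, and dialyse the remainder cold against distilled water with a 14 kDa membrane until the water stays near 1 µS/cm. Remeasure protein, then calculate your four dilutions and doses. Expect about 19% across the series, against 10–13% for untreated controls.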